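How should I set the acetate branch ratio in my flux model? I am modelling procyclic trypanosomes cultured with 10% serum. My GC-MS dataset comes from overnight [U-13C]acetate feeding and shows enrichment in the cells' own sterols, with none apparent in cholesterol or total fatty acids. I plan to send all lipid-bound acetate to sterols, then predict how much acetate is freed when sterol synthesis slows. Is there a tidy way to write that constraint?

Measure the ratio before fixing it, because your data do not establish zero flow to fatty acids. Excess enrichment approximates incorporated tracer carbon divided by pool carbon. Fatty acids outweigh sterols five to ten times, so an equal share of acetate could vanish into natural 13C background. Your model could be omitting about half the lipid-bound acetate.

Incubate about 10^8 cells for 16 hours in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate. Transesterify the extracted lipids, separate methyl esters from sterols by thin-layer chromatography and count both bands. Divide each band's dpm by the medium's dpm per nmol of total acetate, then by hours and cell number. Fit these values as retained label, allowing for carbon lost along each pathway.

Match glucose, threonine and leucine to the conditions you are modelling, since the split shifts with metabolism. Until then, give fatty acids only an upper bound, calculated from the smallest detectable excess multiplied by pool carbon. Multiplying their insignificant measured excess by pool size would just scale up noise.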